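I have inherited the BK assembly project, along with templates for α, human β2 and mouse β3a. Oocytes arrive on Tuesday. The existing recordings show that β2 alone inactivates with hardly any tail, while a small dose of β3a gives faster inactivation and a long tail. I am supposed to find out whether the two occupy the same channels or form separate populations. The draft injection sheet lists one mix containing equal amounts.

What goes into the oocyte is not the ratio that ends up in channels. Human β2 beats mouse β3a by around fourfold or more, however potent β3a is alone. The draft mix would just look like β2, and I could not blame a race to inactivate, since β3a is two to three times quicker.

So my main job is rewriting that sheet. I will keep β2 about equal to α and set β2:β3a to 1:4, 1:8, 1:12 and 1:24, plus both single-β controls. My effective β2 fraction will be p = sQ2/(sQ2 + Q3), with Q for injected amounts and s for the advantage. For one s to apply, I need cRNAs transcribed side by side, unchanged stocks and only Tuesday's oocytes.

A middling tail could come from either arrangement, so I also need digestion. I will pulse inside-out patches with 0.05 mg/ml trypsin in zero calcium, logging cumulative exposure t. Between pulses I will test at +160 and then −160 mV in 10 µM calcium. Steady current divided by its completely digested value gives f.

Fitting my controls to [1 − exp(−t/τ)]^n should give n near four and a τ2 around seven times τ3. I need that separation. Then, with a = exp(−t/τ2) and b = exp(−t/τ3), random mixing predicts [1 − pa − (1 − p)b]^4, and separate populations predict p(1 − a)^4 + (1 − p)(1 − b)^4. Each model gets one fit across all four mixes with only s free, and I will examine residuals mix by mix. With raw ratios, the fits might never converge.

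I have two further checks. Slow tail amplitude against f should bend for mixing and stay almost straight for segregation. Single channels near 1:8, followed for 40 or more sweeps, should show immediate, reduced-conductance tail openings at intermediate frequencies if they contain both subunits. Pure β3a shows them almost always, and pure β2 never does.

At best I can favor random mixing without proving independence, and I will not export my s to another system.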